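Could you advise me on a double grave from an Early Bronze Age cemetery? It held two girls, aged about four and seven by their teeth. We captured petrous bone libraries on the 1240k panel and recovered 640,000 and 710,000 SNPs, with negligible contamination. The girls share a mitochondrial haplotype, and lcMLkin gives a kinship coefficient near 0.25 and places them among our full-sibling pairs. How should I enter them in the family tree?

Enter them as full sisters, in one generation.

A sibling call from lcMLkin needs confirmation when the two people could also be parent and child. The program can overestimate k0, the fraction of the genome with no allele identical by descent, enough to put a mother and daughter among the siblings, even at coverage like yours. For two adult women, I would therefore examine shared segments and mismatch rates along the chromosomes before assigning generations.

Your girls died at about four and seven, so neither had a child. Their kinship coefficient indicates a first-degree relationship, and full sisterhood is the only kind left. The cluster and the mitochondrial match both agree with it. Imputing their genomes to exclude motherhood would answer a question that their teeth have already settled.

Connect both to the same mother and father, using placeholders unless those adults are among your samples. Then make the ordinary check that the tree fits their kinship with the other burials. A sibling of either parent, for instance, should be a second-degree relative of both girls.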